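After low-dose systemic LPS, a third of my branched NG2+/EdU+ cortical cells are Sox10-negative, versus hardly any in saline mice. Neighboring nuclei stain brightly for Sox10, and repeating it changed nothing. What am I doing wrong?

Probably nothing. Bright neighboring nuclei and a repeatable, LPS-specific result argue against failed Sox10 staining. My best bet is that these are microglia, or possibly recruited macrophages, which can divide and become NG2-positive during inflammation. Their branching makes them easy to mistake for OPCs. That is better established after injury than after low-dose LPS, so it needs a direct check.

Stain spare sections from both groups for Iba1 alongside NG2, Sox10 and EdU. If you can get it, PU.1 is even easier to score because it labels the same nucleus as EdU. Take confocal stacks at 40× or 63× with steps of about 0.5 µm, and inspect individual planes. A myeloid cell with NG2 following its own soma and processes supports this explanation. Include a secondary-only LPS section and use cross-adsorbed secondaries to exclude nonspecific labeling. Don't rely on P2RY12 or TMEM119 alone, since both can fall after LPS.

Those stacks also test the next possibility, which is an EdU+ microglial nucleus lying against an unlabeled OPC's processes. Projections merge the two, and this would happen more often when microglia are dividing. Require NG2 to surround the nucleus in three dimensions.

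If the cells lack myeloid markers, try PDGFRβ and CD31 for dividing pericytes, which should hug vessels and fit your branched morphology less well. True OPCs with reduced Sox10 are the least likely explanation, and I'd want to see both PDGFRα and Olig2 before accepting it.

For your OPC result, count PDGFRα+/Sox10+ cells and report the EdU+ fraction and density. Your existing images already allow the equivalent with NG2+/Sox10+, so you shouldn't need more mice. Report the Sox10-negative cells separately, because including them inflates your LPS count by about half and could hide a real fall in OPC proliferation.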